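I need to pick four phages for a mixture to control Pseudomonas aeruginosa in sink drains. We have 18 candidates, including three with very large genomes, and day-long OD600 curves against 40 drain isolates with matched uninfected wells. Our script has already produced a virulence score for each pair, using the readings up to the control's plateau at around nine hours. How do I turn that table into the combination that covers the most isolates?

Rebuild the table before choosing. Some phages, including certain jumbos, start clearing a culture only after the control plateaus. Your script would score them as inactive, so you could discard your broadest candidate.

For every pair, divide the infected curve's area over 0–24 hours by its control's area over the same period. Mark the isolate as covered if the ratio is under 0.8, provided that is beyond the scatter among controls. In a separate column, record when the cumulative ratio first drops under 0.8, so slowness does not cost a phage its coverage.

Plot the pairs that disagree with your old table. This will show whether your large phages actually lyse late, which genome size cannot tell you.

Sequence the contenders and remove temperate ones. Then enumerate all remaining sets of four, counting the isolates covered by at least one member. Keep slow phages that fill gaps. Confirm their hits by plating purified dilutions, using 0.3% top agar for the large phages, and test the finished mixture itself.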